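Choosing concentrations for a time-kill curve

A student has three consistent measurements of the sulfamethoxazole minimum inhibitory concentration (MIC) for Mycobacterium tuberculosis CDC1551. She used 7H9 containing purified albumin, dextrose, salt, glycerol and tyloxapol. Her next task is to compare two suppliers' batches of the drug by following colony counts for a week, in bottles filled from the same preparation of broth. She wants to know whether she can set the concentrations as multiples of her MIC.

The bottles contain the same broth as the MIC plates, and its recipe includes no vitamin B12. Her MIC is therefore the right basis for the experiment.

The medium deserves a glance because CDC1551 has a truncated MetH and depends on its other methionine synthase, MetE, to recycle methylfolate. B12 represses MetE, apparently trapping folate and making sulfonamides far more potent. An ordinary broth MIC can thus mislead when carried over to macrophages, which seem to provide the vitamin. Here the bacteria meet neither host cells nor serum, so MetE remains available throughout. Extra MICs with B12 and methionine would not help her compare batches.

She should proceed conventionally, testing each batch at, for example, 0.5, 1, 4 and 8 times the MIC. Replicate bottles receive equal inocula, and an untreated set confirms growth. She plates samples at the start and at intervals through the week, then plots log colony counts against time. Curves that agree within replicate variation indicate that the batches perform similarly in this broth.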